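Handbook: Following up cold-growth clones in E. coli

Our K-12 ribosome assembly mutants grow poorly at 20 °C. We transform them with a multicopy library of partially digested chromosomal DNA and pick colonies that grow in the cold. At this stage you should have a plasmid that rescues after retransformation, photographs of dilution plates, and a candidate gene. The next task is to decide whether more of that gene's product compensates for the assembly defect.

1. Read across both cloning junctions and locate the candidate's own start and stop codons. Digestion can cut within a gene, leaving the vector to encode the protein's end.

2. If the frame continues into the vector, translate it to the first stop. List the missing and added residues, because even a few can change a protein's behavior.

3. Amplify the complete gene from wild-type DNA, preserving its native expression signals, and put it in the library vector without a tag. This is the deciding construct. A C-terminal His tag cannot stand in for it, because a tag can mimic a vector-encoded tail and falsely confirm the hit.

4. Spot this clone, the original, empty vector and any tagged version together at 20 °C. Sharing plates removes differences in medium.

5. Attribute rescue to dosage only if the untagged gene performs comparably. Otherwise, rebuild the library variant and a full-length version with an unrelated tail, using identical flanking sequences. Rescue by both points to the altered terminus.

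How often this happens is not established. A clipped gene may rescue perfectly well once restored, so test it before discarding it.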